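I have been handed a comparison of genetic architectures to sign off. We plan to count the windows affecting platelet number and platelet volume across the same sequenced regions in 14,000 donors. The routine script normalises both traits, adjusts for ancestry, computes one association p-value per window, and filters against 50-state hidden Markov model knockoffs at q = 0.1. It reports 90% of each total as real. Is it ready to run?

That last step turns a promised error rate into a measurement. The promise rests on fabricated controls behaving like real nulls, under a score that also responds to correlated causes nearby. If fabrication weakens those correlations, real nulls get a head start and the procedure underestimates its own mistakes.

For us, noncausal windows near platelet variants would swell the supposedly real totals. I can't assume that the excess cancels between traits, since their causal variants may differ in strength and linkage. We could call one trait more polygenic just because its signals reach more bystanders.

So I won't sign yet. Hidden Markov knockoffs combined with marginal p-values can exceed q despite 50 states, probably by this route, and discarding rare variants doesn't cure it. Sequential regression knockoffs maintain the target, at least in the limited settings simulated. I'll substitute five jointly generated sets, fitting each variant in turn on correlated neighbours outside its tight cluster plus their existing knockoffs, and adding back permuted residuals.

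The generator and score need to pass as a unit. I'll simulate hundreds of traits on the donors' genotypes, some with a few strong effects and some with many weak ones, and run the whole script. The 90% line stays only if the mean false fraction is at most 0.1 for both kinds.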